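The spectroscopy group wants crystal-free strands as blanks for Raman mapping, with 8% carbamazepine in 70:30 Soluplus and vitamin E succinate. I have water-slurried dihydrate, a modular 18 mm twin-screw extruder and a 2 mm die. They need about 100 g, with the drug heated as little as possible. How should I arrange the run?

One ingredient changes form on warming, and the other must soften to receive it. A temporary state is useful only if something is there to capture it, so the order of events matters.

This hydrate probably becomes disordered as it dries at 40–80 °C, but it recrystallizes near 85–90 °C. If I warm everything together, that chance will probably pass while the carrier is too viscous, and my blanks will contain the very crystals they should lack.

So I will prepare the melt first and add the hydrate separately. The carrier goes through two kneading blocks at 140 °C, then cools to about 60 °C, which I will verify with a probe. For 6 g/min dry throughput, I will meter 0.55 g/min of fully hydrated drug immediately ahead of a 90° kneading block, hold 60 °C to the die, and check for crystals by polarized light.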